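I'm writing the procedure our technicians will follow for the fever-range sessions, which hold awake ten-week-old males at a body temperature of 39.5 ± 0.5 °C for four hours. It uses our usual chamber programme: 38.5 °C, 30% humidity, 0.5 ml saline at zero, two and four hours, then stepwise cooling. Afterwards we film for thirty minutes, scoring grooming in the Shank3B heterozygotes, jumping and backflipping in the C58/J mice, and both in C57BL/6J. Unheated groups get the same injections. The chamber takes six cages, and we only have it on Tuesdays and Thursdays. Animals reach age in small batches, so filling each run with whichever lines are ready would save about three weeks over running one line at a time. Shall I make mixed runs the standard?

Mixing has a real attraction beyond the three weeks, because running one line at a time would tie strain to date and batch. Could the lines disturb one another through odour or noise? Possibly, but they remain in separate cages, and that alone would not outweigh the benefit. Handling and saline are matched in the unheated groups, so we can let those go too.

Now let's think about what we score. Mice groom to spread saliva when hot and may jump to escape heat, while an overheated mouse can become still and stay subdued after cooling. A change in repetitive behaviour could therefore reflect how hot that animal became. Our unheated groups cannot separate this from a real strain difference in the response to the same body temperature.

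So does a shared programme give everyone the same treatment? It fixes the air at 38.5 °C, whereas we require 39.5 ± 0.5 °C inside the mouse. With so small a gradient, body temperature depends heavily on heat production and evaporation. C58/J mice are very active, so they risk running hotter than the other lines, and differences in size could matter too. We don't know that they will, but nothing you describe shows that the usual programme holds all three lines in range. In a mixed run, we could not lower the setting for one line without lowering it for the rest.

I would not make mixed runs the standard yet. I am confident this needs checking, though I cannot predict the result. Let's first run a few spare males of each line through the programme with implanted temperature transponders, reading them throughout and removing any animal that exceeds the range. We then write mixed runs into the procedure for lines that hold the target, and give any line that does not its own runs at an adjusted setting.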